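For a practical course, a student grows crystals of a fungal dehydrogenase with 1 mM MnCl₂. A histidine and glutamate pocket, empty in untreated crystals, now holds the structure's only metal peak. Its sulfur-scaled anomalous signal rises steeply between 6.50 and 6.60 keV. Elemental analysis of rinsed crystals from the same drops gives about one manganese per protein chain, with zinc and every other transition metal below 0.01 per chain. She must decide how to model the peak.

**1. What would most people try first?**

They would model manganese, since the site appears with its salt and the signal jumps at its edge. The jump places manganese in this particular pocket, and in this case the straightforward reading is correct.

**2. When can that reading fail, and could it fail here?**

It can fail when crystals contain a stronger competitor, especially zinc that nobody meant to add. A site that is half zinc still jumps about threefold at the manganese edge, so one would then need data across the competitor's edge too. Here, however, the crystals themselves were analyzed. With less than 0.01 atom per chain, no rival could fill more than about one percent of the pockets. Datasets at further edges would not change the assignment.

**3. What should she do now?**

She should place manganese in the peak, refine its occupancy and B-factor, and examine the coordination distances and difference map. She can then report manganese binding under these crystallization conditions, supported by the edge jump and the elemental analysis.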